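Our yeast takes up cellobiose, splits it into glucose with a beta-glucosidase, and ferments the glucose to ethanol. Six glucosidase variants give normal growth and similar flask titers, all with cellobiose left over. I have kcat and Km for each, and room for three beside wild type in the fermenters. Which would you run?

Rank the variants by v = kcat × S/(Km + S) at plausible cellobiose concentrations, and take the fastest three. Use kcat/Km to settle close calls.

A deliberately slow candidate earns a place when the enzyme releases something damaging, such as a reactive aldehyde, that could accumulate at fermenter flux. Yours releases glucose, which yeast handles readily, so that concern does not apply. Leftover cellobiose is a reasonable cue to try more activity. Follow ethanol, cellobiose and biomass against wild type, then repeat the best run.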